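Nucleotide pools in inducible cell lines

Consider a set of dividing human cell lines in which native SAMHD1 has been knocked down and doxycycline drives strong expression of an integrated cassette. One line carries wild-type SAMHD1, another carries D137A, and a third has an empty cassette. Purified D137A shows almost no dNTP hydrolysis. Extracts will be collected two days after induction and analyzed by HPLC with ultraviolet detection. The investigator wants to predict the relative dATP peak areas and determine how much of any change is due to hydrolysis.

Most people would begin by equating D137A with the empty cassette. That risks overestimating its dATP pool. D137A damages an allosteric site and spares the catalytic residues, and such regulatory mutants can still deplete dNTPs when overexpressed. Expect a peak between those of the empty and wild-type lines. Abundant protein, cellular GTP or leftover native subunits might compensate for weak activation, although these explanations are untested.

None of them would repair a broken active site, so the most useful change is to add a catalytic mutant, D207N, as the null control. Adjust induction until protein levels match, then calculate the retained depletion from peak areas normalized to cell number:

R = (empty − mutant) / (empty − wild type)

Zero indicates no depletion, and one indicates wild-type depletion. Estimate uncertainty across independent inductions, and confirm that D207N lies near zero. Because pools also reflect synthesis and consumption, R is not a fraction of catalytic rate.

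The evidence is narrow, and laboratories report mixed results. Check the ordering in a pilot induction before assigning D137A any particular value.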